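A protein that spends a few minutes at the centrosome of a Dictyostelium amoeba can seem to live there permanently when a tagged version is overexpressed. Antibody staining may agree, possibly because it recognises a permanent neighbour. Tagging the native gene reveals how brief the visit is.

I have also been reading about P2Y1, a receptor with some spontaneous activity. When plentiful, it recruits its partner arrestin before any drug arrives, so stimulation adds little. Less receptor DNA uncovers the response. In both cases, expressing more to help the measurement erases the contrast being measured.

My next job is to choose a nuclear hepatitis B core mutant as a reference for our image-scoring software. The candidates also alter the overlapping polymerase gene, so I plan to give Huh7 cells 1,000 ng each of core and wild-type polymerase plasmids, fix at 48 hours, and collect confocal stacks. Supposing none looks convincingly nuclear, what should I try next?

Before ordering more mutants, I should consider the supporting protein I am supplying so freely. At unnatural abundance, a component can make distinct states look alike. Polymerase is my counterpart to the surplus receptor, and as with the amoeba, I could be photographing a location that my own transfection created. The direction is something I have to look up: extra polymerase tends to hold core in the cytoplasm, possibly in packaging complexes. I might discard a good reference.

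Unlike those cases, my remedy is to reduce only the helper. Diluting everything would also lower core, which can make even wild type nuclear.

So I will take polymerase below one-fifth of the core plasmid's mass, fixing core at 1,750 ng and trying 0, 60, 125 and 250 ng, balanced with empty vector. I will establish wild type's baseline across a few doses and times, then choose a candidate that is more nuclear at matched dose, timing and antibody, with comparable expression on a blot.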